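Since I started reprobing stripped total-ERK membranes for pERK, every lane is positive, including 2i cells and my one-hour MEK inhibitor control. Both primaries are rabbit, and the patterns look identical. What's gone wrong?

You are almost certainly seeing total-ERK antibody that survived stripping. Your anti-rabbit secondary detects both primaries, and the bands are the same size, so leftover antibody reproduces the total-ERK pattern even in inhibited samples. These blots can't tell you anything about pERK, but your lysates should be fine.

To confirm it, strip a total-ERK membrane as usual, reblock, add secondary alone and image at your normal pERK exposure. Any bands at 42 and 44 kDa show carryover.

For the next attempt, I would do the following.

1. Run the same lysates on duplicate gels, with 10 to 20 µg per lane, and probe one fresh membrane for each antibody. Stain both for total protein to correct for loading and transfer.
2. Block in 5% BSA in TBST and incubate with the pERK primary overnight at 4°C, typically at 1:1,000 to 1:2,000.
3. Make a fresh antibody dilution. If you have been reusing the pERK solution, it may have picked up total-ERK antibody from the stripped membranes.
4. Include your MEK inhibitor control and a positive control, such as inhibitor-free cells given FGF2 for ten minutes. The first should be nearly blank and the second strong.

If sample is scarce, probe pERK first, then strip for total ERK. Use 62.5 mM Tris at pH 6.8, 2% SDS and 100 mM mercaptoethanol for 30 minutes at 50°C in a fume hood. Wash thoroughly and check with secondary alone before reprobing. If you have a fluorescence imager, the better routine is rabbit pERK with mouse total ERK in two colours, which needs no stripping.

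Should the inhibitor lane remain positive on a fresh membrane with fresh antibody, check that the tube really is the phospho-specific antibody, then repeat the treatment with a new inhibitor aliquot.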